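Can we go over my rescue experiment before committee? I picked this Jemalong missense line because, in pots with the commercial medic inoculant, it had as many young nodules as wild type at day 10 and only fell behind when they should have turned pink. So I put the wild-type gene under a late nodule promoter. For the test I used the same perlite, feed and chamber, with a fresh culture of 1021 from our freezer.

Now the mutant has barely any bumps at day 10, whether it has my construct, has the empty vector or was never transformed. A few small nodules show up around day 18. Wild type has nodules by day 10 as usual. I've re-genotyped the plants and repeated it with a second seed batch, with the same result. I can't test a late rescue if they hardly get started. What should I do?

My best bet is the switch to 1021. It is a mediocre partner for Jemalong, and a missense allele that copes with a good strain may stall early with it, even while wild type nodulates on time. Your untransformed controls rule out the construct and transformation as causes.

1. Compare strains on untransformed mutant and wild type. Use the original inoculant, your 1021, and Sinorhizobium medicae WSM419 or S. meliloti WSM1022, with cultures at OD600 0.05. Allow 10 to 12 plants each, include uninoculated controls in separate trays, and count primordia, white nodules and pink nodules separately at days 4, 10 and 21. Compare mutant with wild type within each inoculum.

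2. Include another lab's 1021. If that restores early nodulation, replace your stock.

3. If only the commercial product works, isolate its rhizobia from surface-sterilized pink nodules and retest single colonies. This separates the strain from dose or carrier effects. Meanwhile, you can use one lot of the product itself.

4. Repeat the rescue with whichever inoculum restores normal day 10 counts but retains the pinking defect. Score pink nodules and shoot weight at days 21 to 28, and check with a GUS fusion that your promoter is active in mutant nodules.

If the delay persists with every inoculum, complement with the native promoter first and backcross to check for a second mutation.

Tell your committee that late rescue remains untested and that you may have a strain-dependent early phenotype.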